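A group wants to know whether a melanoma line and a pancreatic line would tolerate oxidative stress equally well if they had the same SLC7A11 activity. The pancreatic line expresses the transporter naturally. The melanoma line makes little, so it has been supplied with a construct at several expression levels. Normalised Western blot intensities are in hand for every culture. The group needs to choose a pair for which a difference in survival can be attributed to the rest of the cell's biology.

Pair the cultures by measured cystine uptake, expecting the melanoma partner to need more SLC7A11. The reason follows from what each measurement counts.

Let B be normalised band intensity, f the fraction of transporter working at the surface, and k its transport rate per unit. Uptake per unit of total protein is approximately U = kfB. If natural lines have similar kf, their bands track uptake.

Added SLC7A11 probably competes with other transporters for SLC3A2, lowering f even at moderate expression. Assuming equal k, equal uptake requires:

B(engineered) / B(natural) = f(natural) / f(engineered).

This ratio then exceeds one. Matching bands would leave a transport deficit whose effect on survival could be mistaken for a difference between tumour types.

The ratio has no established value, since evidence comes from few tagged lines and the mechanism is unproven. Therefore, measure linear, erastin-sensitive [14C]cystine uptake in all cultures together before applying stress. Divide background-corrected counts per cell by the parental value and select the derivative matching the pancreatic line. Comparing U/B between the two gives your own shortfall.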